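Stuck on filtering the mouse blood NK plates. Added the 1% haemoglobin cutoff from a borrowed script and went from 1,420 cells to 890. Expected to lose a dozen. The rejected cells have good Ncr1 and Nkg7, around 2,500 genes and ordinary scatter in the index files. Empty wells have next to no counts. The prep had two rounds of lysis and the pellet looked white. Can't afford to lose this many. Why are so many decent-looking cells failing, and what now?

Most likely they are good NK cells sorted with a red cell or reticulocyte. These can survive two lyses, barely alter scatter and carry mostly globin mRNA, so a large minority of wells can be affected despite a white pellet and clean blanks.

Drop the cutoff and keep clear NK cells with adequate non-globin depth. Score each well by averaging log(normalised CPM + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt (or your annotation's equivalents), and plot a histogram. Separate peaks suggest co-sorted cells without proving it. Uniform background suggests free RNA, which empty wells miss if they received no droplet. Cut tiers at any valleys, otherwise keep the score. Use this as a covariate when testing expression or genes detected, since globin consumes reads.

Check the script too: ^Hb also catches Hbp1, Hbs1l and Hbegf, and Seurat's PercentageFeatureSet returns 0 to 100, making 0.01 a hundred times too strict.

You can probably keep nearly all of them. Normalise and cluster all 1,420 without globins and check that the rejected cells mix with the rest. Tabulate tiers by mouse, plate and condition, and confirm key results in globin-free wells. Next time, pilot a Ter119 dump channel, plus an extra wash for free RNA.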